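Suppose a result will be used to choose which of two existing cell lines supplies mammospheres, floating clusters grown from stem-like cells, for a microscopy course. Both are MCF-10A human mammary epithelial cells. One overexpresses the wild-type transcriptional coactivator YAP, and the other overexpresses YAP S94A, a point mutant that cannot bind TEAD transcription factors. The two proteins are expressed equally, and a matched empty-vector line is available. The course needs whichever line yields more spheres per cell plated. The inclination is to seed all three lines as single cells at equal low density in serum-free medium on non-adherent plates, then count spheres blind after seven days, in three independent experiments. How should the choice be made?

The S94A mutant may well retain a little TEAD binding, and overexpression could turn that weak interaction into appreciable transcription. The mutation could equally remove more than its description suggests. One protein surface can serve several partners, and knowing that TEAD binding is disrupted tells you nothing about which other contacts survive. If the mutant made few spheres, you could therefore not conclude that sphere formation requires TEAD.

Does your choice depend on any such conclusion? You need to know which of two existing lines supplies more spheres, and you will count exactly that in the lines the course would use. Whatever interactions the mutant has kept or lost are already reflected in its yield. The same goes for differences in survival or growth rate. Floating cells can clump, but sparse seeding limits this, and students do not need every sphere to be clonal. Blind counting guards against favouritism, while three independent experiments show whether the ranking repeats.

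Run the comparison as planned and choose the YAP line that gives more spheres per cell plated. I expect that to be the wild type, but I am confident the counts will support a sound choice either way.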